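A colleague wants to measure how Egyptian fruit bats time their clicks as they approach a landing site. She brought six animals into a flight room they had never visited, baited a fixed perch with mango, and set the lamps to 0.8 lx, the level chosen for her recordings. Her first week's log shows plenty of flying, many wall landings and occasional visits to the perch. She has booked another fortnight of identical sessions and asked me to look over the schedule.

I would change the lighting before spending that fortnight. These bats can use a familiar perch in near darkness yet fail to learn its location there, probably because they learn layouts by sight. She should train at about 28 lx until each bat lands successfully on 80% of trials on two consecutive days. Then she should return to 0.8 lx, leave the perch untouched, and retrain to the same standard before recording. The evidence for this is limited, so her daily scores should confirm that the change helps.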